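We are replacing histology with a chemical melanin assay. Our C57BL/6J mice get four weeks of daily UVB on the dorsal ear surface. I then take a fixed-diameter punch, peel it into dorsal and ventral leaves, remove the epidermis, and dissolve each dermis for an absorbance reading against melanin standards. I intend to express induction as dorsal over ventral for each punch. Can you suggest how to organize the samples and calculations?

Your ventral leaf comes from an irradiated ear, and its dermal melanin can fall below normal as the dorsal leaf darkens. That shrinking denominator inflates induction whichever instrument you use.

Run matching punches from sham-irradiated mice in the same assay. Using melanin per punch, calculate three treated-to-sham ratios with confidence intervals: dorsal, ventral, and both leaves summed. The sum may stay near normal, so claim a net gain only if it rises. The ventral decline rests on one laboratory's evidence, and your ventral comparison will check it.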